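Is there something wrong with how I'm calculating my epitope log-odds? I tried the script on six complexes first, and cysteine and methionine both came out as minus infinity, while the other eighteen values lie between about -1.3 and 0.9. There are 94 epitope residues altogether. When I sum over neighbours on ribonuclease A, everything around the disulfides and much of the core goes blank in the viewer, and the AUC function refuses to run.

Your calculation is probably fine and just needs a pseudocount. Minus infinity is the log of zero, which means no cysteine or methionine was counted among your 94 epitope residues. Both are uncommon on protein surfaces, so you would expect only one or two of each, and seeing none is unsurprising. The other eighteen values are in a plausible range. Print the raw counts to confirm the two zeros.

The same thing explains the viewer and the AUC failure. Any neighbour sum containing minus infinity becomes minus infinity, and ribonuclease A has eight cysteines and four methionines in just 124 residues, so many neighbourhoods contain one.

I'd add pseudocounts in proportion to the background. For each amino acid, calculate the epitope frequency as p = (n + 20q) / (94 + 20), where n is its epitope count and q is its background frequency, then take log(p/q). An unseen amino acid now scores about -1.74 in natural logs. Raising 20 to 50 in both places pulls the table further towards zero, which is reasonable with so little data. Adding 0.5 or 1 to every count in both sets and recalculating the totals also works, though it can flatter rare residues. Avoid replacing infinity with a huge negative number or dropping the affected residues, since either would distort the AUC.

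Rerun ribonuclease A with a check that every score is finite. If any blanks remain, look for missing table entries or empty neighbourhoods. For other structures, map alternative names such as MSE to methionine and CYX to cysteine so that they are counted properly.

Then go on to the full set, keeping the pseudocount. With fewer than five observations per amino acid on average, this table is mostly noise, and you will want around 50 to 100 nonredundant complexes before interpreting individual values. Leave ribonuclease A and its close relatives out of the counts if it is your test case.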